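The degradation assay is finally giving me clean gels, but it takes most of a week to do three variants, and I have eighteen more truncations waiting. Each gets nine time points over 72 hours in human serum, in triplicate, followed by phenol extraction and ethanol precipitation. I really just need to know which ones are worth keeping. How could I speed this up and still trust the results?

I'd screen all eighteen at just 0, 6 and 24 hours, in duplicate, and drop the extraction. With the parent included, that is 114 samples instead of nearly 500, or about three days' work. If your existing curves suggest different times, choose one near the parent's half-life and one about three times later.

Replace the phenol and precipitation with proteinase K. Incubate the aptamer at about 2 µM, stop 5 µL aliquots in an equal volume of Tris buffer containing 20 mM EDTA and 1% SDS, and freeze them. Digest them together with 1 mg/mL proteinase K for 30 minutes at 55 °C, add formamide loading buffer, heat and load directly. PCR strips and a multichannel pipette make this quick. First check the shortcut on one variant you have already measured, with a serum-only lane. If the lanes smear, load less or use an oligo cleanup plate rated for your shortest truncation.

Use one serum lot, since half-lives can differ tenfold or more between human sera. A mild lot can hide differences, so if the parent barely decays by 24 hours, try it in three other sera, sampling from minutes onward, and screen in the most active with times to suit. Keep each variant's samples on the same gel, and normalize to its own time zero, since staining varies with length. Sort them into better than, similar to and worse than the parent, and save the full time course for the best three or four. Before committing to one, check it in three sera beside a clinically validated aptamer of similar chemistry and PEG status, such as pegaptanib's oligonucleotide for 2′-modified RNA.

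If you haven't tested binding yet, do that first at one or two concentrations, as it may eliminate several truncations outright.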